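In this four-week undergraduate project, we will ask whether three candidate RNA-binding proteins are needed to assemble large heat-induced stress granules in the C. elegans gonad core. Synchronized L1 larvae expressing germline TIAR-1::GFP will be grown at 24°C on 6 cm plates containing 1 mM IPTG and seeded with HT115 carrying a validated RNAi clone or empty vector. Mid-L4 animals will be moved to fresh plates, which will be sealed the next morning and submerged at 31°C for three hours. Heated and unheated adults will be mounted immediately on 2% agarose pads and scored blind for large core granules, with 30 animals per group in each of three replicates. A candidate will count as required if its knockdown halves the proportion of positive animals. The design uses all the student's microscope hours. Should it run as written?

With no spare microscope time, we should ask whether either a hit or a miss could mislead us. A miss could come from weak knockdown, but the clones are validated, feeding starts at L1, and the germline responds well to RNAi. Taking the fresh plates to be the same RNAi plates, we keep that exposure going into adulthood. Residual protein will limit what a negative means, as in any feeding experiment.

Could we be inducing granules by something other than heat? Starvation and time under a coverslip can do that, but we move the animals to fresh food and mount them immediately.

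Could the animals' history instead make them respond less? Worms grown at 24°C have spent their lives fairly warm and face only a seven degree step. Our unheated groups cannot reveal a blunted response, and the heated empty vector group would reveal it only once we had grown a cohort and begun spending microscope hours.

That makes suppression conceivable, but no argument from the design shows that it happens. It took experiments to indicate that it does, and the data are still sparse. After three hours at 31°C, large core granules appear in roughly nine in ten animals reared at 20°C and in fewer than one in ten reared at 24°C. Oocyte granules still form, so the heating can seem to have worked. Acclimation is only a suspected explanation, and other stresses may behave differently. With controls that low, a miss would tell us nothing about a candidate.

We therefore change the rearing to 20°C from hatching, including the night after picking L4s, and allow about two days to reach that stage. The heat dose and scoring load stay the same. Because germline transgenes can silence when grown cooler, we check a few adults for GFP before starting, and use endogenously tagged TIAR-1 if the signal has faded.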